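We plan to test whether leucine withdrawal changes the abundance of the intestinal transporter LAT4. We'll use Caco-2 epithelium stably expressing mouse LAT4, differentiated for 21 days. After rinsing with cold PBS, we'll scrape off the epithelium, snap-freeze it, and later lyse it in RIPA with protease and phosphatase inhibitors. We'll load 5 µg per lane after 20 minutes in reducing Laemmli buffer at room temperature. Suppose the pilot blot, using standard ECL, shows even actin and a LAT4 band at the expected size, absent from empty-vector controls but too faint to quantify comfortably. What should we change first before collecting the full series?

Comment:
The band runs where we expect and is missing from empty-vector cells, so we have good reason to think the antibody sees mouse LAT4. Those cells have had the same differentiation and handling, which makes an unrelated Caco-2 protein an unlikely explanation. What we need to work out is whether we are losing transporter or just putting too little on the gel.

A protein with this many membrane spans can aggregate when boiled, but our room-temperature incubation already avoids that, and heating could make matters worse. Poor extraction is conceivable, since even actin says little about recovery of membrane proteins. Still, RIPA generally solubilises transporters adequately, and we have no reported smear or material stuck in the wells to suggest a solubility problem. Cold handling, snap-freezing and inhibitors likewise leave little reason to suspect degradation.

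Would scraping dilute the target with irrelevant material? With intestinal tissue, muscle and connective tissue could contribute plenty of protein, but ours is a cultured epithelium made from the expressing line. Membrane enrichment would strengthen the band at the cost of another variable recovery step. If leucine withdrawal moves LAT4 between compartments, starved and fed samples might also fractionate differently, turning a change in location into an apparent change in amount. Whole lysate suits our question better.

That leaves the load. Five micrograms is modest for detecting a transporter with standard ECL, and an ordinary mini-gel lane comfortably takes four or five times as much. A more sensitive substrate could also help, but extra protein should lift an already specific band using the lysate and reagents we have.

We'll raise the load to about 20 µg and leave the preparation alone. On that repeat blot we'll include 10 and 30 µg lanes to confirm that LAT4 and actin both respond proportionally, because actin may saturate first. This is very likely to give us a measurable band, and we can then collect the full series.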